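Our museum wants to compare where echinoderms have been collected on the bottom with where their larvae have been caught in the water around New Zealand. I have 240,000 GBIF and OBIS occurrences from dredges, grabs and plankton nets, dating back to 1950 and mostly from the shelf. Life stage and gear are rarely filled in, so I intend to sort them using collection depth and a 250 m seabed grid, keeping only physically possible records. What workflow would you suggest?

Avoid deleting records simply because they are deeper than the grid. That can cost roughly half of those with a depth, chiefly on the shelf, and leave a set that is only around 5% benthic. A likely, though unproven, reason is that dredged animals sit exactly at the limit, and one slightly misplaced station takes its entire species list with it.

First, draw a meaningful boundary, such as the 500 m isobath. Remove records whose stated depth exceeds it although their position is on its shallow side. This should affect fewer than one in a hundred, but says nothing about errors inside either zone.

Second, place records with no depth into zones by location. Tag them and use them for coverage and richness only.

Third, express both depths as positive downward and take d = collection depth − grid depth. Base a tolerance t on the reported depth accuracy. A record is benthic when |d| ≤ t, planktonic when d < −t, and below the seafloor when d > t. Shoreline records with no pixel get their own count.

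Fourth, pilot this on a random sample. Other groups' results are mixed, and your own rate is the one to plan around. In the full run, store below-seafloor records but leave them out of the comparison.

Fifth, plot those records and break them down by institution, station, decade and zone. Slight excesses point toward grid resolution, whereas large or identical ones point toward metadata. Recount under several tolerances, without assuming that a generous one will rescue most of them.

Sixth, follow specimens known to be bottom-living adults, such as adult sea urchins. A planktonic label describes calculated position and does not establish that an animal was a larva.

In your methods, state the isobath exclusions and the grid flags as two separate results, and warn that benthic gaps may be exaggerated.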